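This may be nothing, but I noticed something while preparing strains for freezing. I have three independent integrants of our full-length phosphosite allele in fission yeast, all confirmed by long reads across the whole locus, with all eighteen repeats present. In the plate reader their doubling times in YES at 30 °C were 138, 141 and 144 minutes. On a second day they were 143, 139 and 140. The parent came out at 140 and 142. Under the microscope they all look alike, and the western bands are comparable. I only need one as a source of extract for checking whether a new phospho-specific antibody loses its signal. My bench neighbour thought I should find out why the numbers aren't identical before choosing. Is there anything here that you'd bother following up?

No, there's nothing here I'd follow up. Your integrants average 140.5, 140 and 142 minutes, and the parent averages 141. The same strain moves by up to five minutes between days, and the fastest on the first day was the slowest on the second. That is ordinary plate reader scatter, and you wouldn't expect identical numbers even from one culture split between wells.

You've also already done the checks that matter. The long reads show the locus is right with all eighteen repeats, and the cells and protein levels look alike. Freeze all three, take whichever is most convenient, and note which one you used.

For the antibody test, grow that strain and the parent side by side to mid-log phase, or under whichever condition gives the phosphorylation. About 10 mL at an OD600 of 0.5 is plenty. A TCA extraction is a good choice because it stops phosphatases quickly. If you need a native extract, keep it cold and include phosphatase inhibitors.

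Load equal amounts in neighbouring lanes, block with 3 to 5% BSA in TBST, and start at the supplier's suggested dilution, or 1:1,000 if there isn't one. Probe a duplicate blot for the total protein, using a tag or an antibody that doesn't depend on the mutated residues, so that a missing band can't be put down to missing protein. You're hoping for a clear phospho signal in the parent and none in the mutant, with similar total protein in both.

If you have a spare lane, include parent extract treated with lambda phosphatase, prepared without inhibitors. Losing the signal in the mutant shows that the antibody needs that residue, and losing it after phosphatase shows that it needs the phosphate.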